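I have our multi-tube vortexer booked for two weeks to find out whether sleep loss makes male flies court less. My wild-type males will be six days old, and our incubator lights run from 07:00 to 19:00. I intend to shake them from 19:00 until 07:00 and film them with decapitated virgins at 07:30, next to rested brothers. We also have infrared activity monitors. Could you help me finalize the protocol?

Change the hours before anything else. Your window is ZT12-ZT0, after which males usually court almost normally, so you could wrongly dismiss an effect of sleep. Twelve hours from 23:00 to 11:00 (ZT16-ZT4) reduces courtship, while 16 hours causes a severe deficit.

1. Record baseline sleep in a parallel set of males for each treatment.

2. Shake your main group from 19:00 to 11:00 (ZT12-ZT4), in pulses totaling 15 seconds of every minute. That adds up to 240 minutes of shaking.

3. Shake a second group at the same intensity from 03:00 to 11:00 (ZT20-ZT4), for 30 seconds of every minute. This also gives 240 minutes, with no extra recovery time. Avoid substituting males shaken the day before, since they have a night to recover from the battering. With one vortexer, alternate the programs across nights.

4. Include rested brothers in every session. Begin filming at 11:30, record for 10 minutes, and aim for about 24 males per condition. Score time spent courting without knowing the treatment.

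5. In the parallel males, calculate sleep lost and subsequent rebound against the same baseline clock hours. Both programs should cost hours of sleep, but expect clear rebound only from the longer one. Loss alone does not show high sleep need.

6. Measure walking. Some slowing is normal after 16 hours, but immobile males tell you little about courtship drive.

7. Compare the shaken groups. Much better courtship in the eight-hour group implicates prolonged sleep loss. If both court poorly, mechanical stress remains a possible cause, and you should recalibrate the vortexer.

If time remains, cross 12- and 16-hour windows with finishes at 07:00 and 11:00, each with rested controls. This will not distinguish window timing from test timing. Treat your first run as a pilot, since support for these schedules comes from a single strain and setup, and name the schedule in your conclusion.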